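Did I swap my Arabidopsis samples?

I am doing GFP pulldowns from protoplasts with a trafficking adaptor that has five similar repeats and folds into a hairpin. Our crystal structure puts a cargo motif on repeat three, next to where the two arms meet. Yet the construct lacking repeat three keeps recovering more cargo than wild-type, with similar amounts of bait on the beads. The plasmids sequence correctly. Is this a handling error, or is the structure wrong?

Expecting a deletion to weaken binding assumes that the other repeats remain equally exposed. Yours may open the hairpin, revealing more binding than it removes. Below saturation, recovery roughly tracks accessible fraction divided by Kd, summed across sites, so closed wild-type can give the lowest signal even when the structure is right.

Pull down cargo with separate repeats to look for additional sites, and check that mutating the cargo motif abolishes the gain. Before concluding that the hairpin opened, test an independent activating mutation with and without the deletion.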